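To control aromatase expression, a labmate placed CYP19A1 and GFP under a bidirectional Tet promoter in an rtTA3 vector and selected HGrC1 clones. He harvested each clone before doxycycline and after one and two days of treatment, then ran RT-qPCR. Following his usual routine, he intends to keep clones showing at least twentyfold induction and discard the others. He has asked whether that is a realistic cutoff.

A fold change near one can mean either that a gene never turned on or that it was on all along. In HGrC1, the second is likely. The line's immortalization left it expressing tTA, the Tet-Off activator, which drives Tet promoters without doxycycline. Treatment replaces it with rtTA3 at the same operators, so his cutoff could reject every useful clone.

He should first calculate ΔCt, the transgene Ct minus the reference Ct, and look at GFP in untreated wells. Only then should he compute 2^(untreated ΔCt − treated ΔCt). Green clones with abundant transcript and ratios near one are expressing continuously. Clones with scarce transcript throughout suggest failed delivery or activation. The weak drug response is predicted from mechanism, so his own values must settle its size.

To confirm the cause, he can test whether doxycycline suppresses a Tet-responsive reporter lacking rtTA in parental cells.

For sustained aromatase expression, he should keep several expressing clones and compare them with identically selected GFP-only controls. Controlled onset requires another switch, transient transfection or a host without tTA.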